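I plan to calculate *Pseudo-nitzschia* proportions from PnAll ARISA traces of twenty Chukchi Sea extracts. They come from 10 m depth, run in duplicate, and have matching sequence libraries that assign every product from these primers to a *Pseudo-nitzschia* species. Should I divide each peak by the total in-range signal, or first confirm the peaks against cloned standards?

Use the total, although trusting a group-specific marker in a new community often goes wrong. Unexamined neighbours can share the marker, as when the standard rule for identifying dendritic cells also collects macrophages in mouse colon. In Arctic water, PnAll commonly amplifies *Fragilariopsis oceanica* at 190 bp, and unidentified peaks may be other genera. Their signal enlarges the denominator and shrinks every true proportion, so peaks normally need classifying first.

That error requires some products to come from outside the genus. Your libraries cover these very extracts and primers, and identify them all as targets. Total signal and confirmed-target signal are therefore the same number. Skip the cloning, sum the in-range peaks, and divide each by that sum.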